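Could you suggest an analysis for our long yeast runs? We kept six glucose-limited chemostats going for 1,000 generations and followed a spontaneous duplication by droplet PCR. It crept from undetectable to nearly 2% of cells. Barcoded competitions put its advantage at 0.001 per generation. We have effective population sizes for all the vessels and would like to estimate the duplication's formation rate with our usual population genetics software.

Go ahead with a standard Wright–Fisher fit. Match the effective population size, fit the rate and selection coefficient separately for each vessel, and report the credible intervals without adjustment.

That model can inflate formation rates severalfold in chemostats when selection is strong, around s = 0.1, because the rate compensates for errors in a rapid sweep's timing. Your duplication's advantage is a hundred times smaller, so a shift of several generations barely changes its trajectory. At that strength, Wright–Fisher performs comparably to an explicit chemostat model, and you need no custom simulator.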